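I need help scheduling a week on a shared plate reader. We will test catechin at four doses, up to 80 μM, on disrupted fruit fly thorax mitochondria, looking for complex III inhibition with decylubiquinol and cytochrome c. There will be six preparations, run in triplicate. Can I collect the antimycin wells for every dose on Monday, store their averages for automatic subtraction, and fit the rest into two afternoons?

That schedule treats the correction as a fixed quantity, although a redox-active test compound makes it an experimental outcome. A chemical route that shares an enzyme's substrates can gain speed when the enzyme is disabled, leaving an artificially small remainder after subtraction.

Resveratrol probably does this in brain mitochondria. Whether catechin does so in flies needs checking, but a higher antimycin rate with an unaltered total would read as inhibition, and your stored averages would bury the reason.

Book enough time to run every preparation and dose with and without antimycin on the same plate. Pairing alone won't cure the problem, so switch off automatic subtraction too. Display total, insensitive and sensitive initial rates together in absolute units, with intervals for their changes from each preparation's vehicle. Attribute a loss to the enzyme only after seeing which rate shifted, and keep a session for oxygen measurements in case the background rises.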